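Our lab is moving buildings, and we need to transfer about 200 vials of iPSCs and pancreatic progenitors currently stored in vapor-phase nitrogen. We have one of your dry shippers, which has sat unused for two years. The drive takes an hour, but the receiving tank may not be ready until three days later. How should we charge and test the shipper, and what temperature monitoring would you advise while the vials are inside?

I'd charge it now and run a full trial, aiming for at least six days below −150°C, since the vacuum may have deteriorated. Check that 200 vials fit, as many shippers hold fewer, and get the charged weight and evaporation limit from your model's manual.

- Inspect the neck and plug, make sure the interior is dry, and weigh it empty.
- Fill slowly in a ventilated area, wearing cryogenic gloves and a face shield. Top up until absorption stops, allow about 24 hours, then pour off the free liquid and reweigh.
- Weigh daily with the probe fitted. Absorbed nitrogen weight divided by daily loss estimates hold time. Reject the shipper if losses exceed specification or the outer wall stays frosted or sweaty.
- Recharge before moving, precool the racks, and load quickly. Secure it upright in a ventilated space separate from passengers, and never seal it.

Use a logger with a probe rated to −196°C beside the highest vials, recording every five minutes, with a remote alarm at −170°C. Keep the lid closed and continue weighing, because temperature barely changes until the nitrogen is almost gone.

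If possible, leave the vials in the old tank until the new one is stable. Otherwise, arrange backup nitrogen storage. Either way, move duplicates of irreplaceable lines separately.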